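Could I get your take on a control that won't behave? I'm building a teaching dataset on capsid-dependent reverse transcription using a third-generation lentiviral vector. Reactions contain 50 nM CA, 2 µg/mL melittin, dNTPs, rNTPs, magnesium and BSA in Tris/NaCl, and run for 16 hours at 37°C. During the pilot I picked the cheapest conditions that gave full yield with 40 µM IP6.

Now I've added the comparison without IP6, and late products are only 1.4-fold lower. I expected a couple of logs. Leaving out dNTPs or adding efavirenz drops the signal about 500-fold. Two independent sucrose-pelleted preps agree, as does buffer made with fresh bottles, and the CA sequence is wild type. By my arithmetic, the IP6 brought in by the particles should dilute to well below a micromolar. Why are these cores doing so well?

My best bet is that 2 µg/mL melittin is too little. DNA synthesis can need less melittin than IP6 dependence does, and at 50 nM CA, doses below roughly 2.5 µg/mL can give late products without added IP6. The mechanism is uncertain, but incompletely stripped membrane may keep the core stable while letting dNTPs in. Your dilution arithmetic wouldn't capture that, and optimizing for yield with IP6 present wouldn't have revealed it.

A less likely candidate is the rNTPs. ATP binds the same capsid pore as IP6 and can partly substitute at high concentrations, as can high dNTPs, though around 1.65 mM total rNTPs should leave the IP6 requirement intact. Your controls already establish real reverse transcription, and the repeats make a bad prep or contaminated buffer unlikely.

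The threshold may shift with melittin lot and prep, so run 2, 5, 10 and 20 µg/mL, each with and without 40 µM IP6. Hold BSA, dNTPs and particle input fixed. If your rNTPs are well above that level, repeat the series without them, lowering magnesium so that free magnesium stays similar.

- If more melittin lowers only the no-IP6 signal, membrane disruption was limiting. Choose a dose where the ratio of late DNA with and without IP6 has plateaued and yield with IP6 stays strong, probably near 10 µg/mL.
- If removing rNTPs opens the gap, they were supporting the capsid. Reduce or omit them.
- If both IP6 conditions fall at high melittin, back off one step.

Use a fresh melittin aliquot and low-binding tubes, since plastic, BSA and vesicles in sucrose pellets can all soak up peptide. Also confirm that your late amplicon requires second-strand transfer, as earlier products depend much less on the capsid.

If the gap stays small, try 0.1% Triton X-100 in place of melittin to remove the envelope, accepting that yield may drop. You can also preincubate permeabilized particles for 30 to 60 minutes at 37°C, with or without IP6, before adding nucleotides, giving unsupported cores time to fall apart. For the teaching dataset, select conditions by the ratio between controls as well as yield.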